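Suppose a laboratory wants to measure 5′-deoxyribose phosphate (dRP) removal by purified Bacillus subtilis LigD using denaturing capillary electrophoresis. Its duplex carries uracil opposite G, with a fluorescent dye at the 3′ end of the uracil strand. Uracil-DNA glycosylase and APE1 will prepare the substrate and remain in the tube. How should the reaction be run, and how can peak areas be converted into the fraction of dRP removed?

Most people would first omit metal and nucleotide, since lyase chemistry requires neither, and integrate the shortened fragment. But each incised molecule contains a one-nucleotide gap, and LigD gives no detectable release unless it can fill it, even with Mn²⁺ present. This is established for one gapped sequence with both preparative enzymes present, so yields on another may differ from the usual half to two-thirds.

The first requirement is therefore to permit filling. Combine 0.64 mM MnCl₂ and 10 µM dCTP or CTP with 57 nM LigD and 0.53 nM DNA. After 30 minutes at 30°C, stabilise residual dRP with 100 mM fresh NaBH₄ on ice.

Each labelled strand now retains dRP, has lost it without sealing, or is full length. Call these fractions of total peak area D, P and F, and their no-LigD values D₀, P₀ and F₀. New unsealed product is P − P₀. Sealed product coincides with uncut DNA, so it is F − F₀. Dividing by the available substrate gives:

Fraction released = [(P − P₀) + (F − F₀)] / D₀.

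Report this quantity from reactions containing both Mn²⁺ and the templated nucleotide.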